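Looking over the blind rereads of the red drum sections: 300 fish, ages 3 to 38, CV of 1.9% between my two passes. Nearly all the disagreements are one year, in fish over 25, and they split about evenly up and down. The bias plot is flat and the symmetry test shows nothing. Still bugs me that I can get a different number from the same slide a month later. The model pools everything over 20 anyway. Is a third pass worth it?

No, a third pass isn't worth it. A CV of 1.9% across ages 3 to 38 is very good, well inside the 5% or so that labs commonly aim for, and you have no sign of drift. A one-year disagreement in a fish over 25 leaves it in the plus group either way, so the model sees essentially the same age composition.

Getting a different number a month later is normal. The outer annuli on old fish are tightly packed, and a slight change in focus, lighting or how you call the edge can add or drop one. An even split is what that sort of noise looks like.

Choose a consistent rule for the final age, such as using the second read, and revisit only the few disagreements at 20 or under. Report the sample size, CV, bias plot and symmetry test, and keep both reads in case the assessment team wants an ageing error matrix. Then send the ages on.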